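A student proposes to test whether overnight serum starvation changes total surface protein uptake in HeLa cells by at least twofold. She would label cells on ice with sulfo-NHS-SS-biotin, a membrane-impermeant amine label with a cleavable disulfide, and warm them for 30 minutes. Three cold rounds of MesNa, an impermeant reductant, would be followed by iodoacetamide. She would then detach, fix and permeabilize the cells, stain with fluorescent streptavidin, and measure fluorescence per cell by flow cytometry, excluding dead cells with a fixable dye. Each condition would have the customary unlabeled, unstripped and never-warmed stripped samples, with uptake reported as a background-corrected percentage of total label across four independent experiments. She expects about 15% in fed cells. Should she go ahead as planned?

I need to see whether anything besides uptake could move this ratio twofold. Starved cells may be smaller and carry less surface protein, but each condition has its own total. Autofluorescence and stripping efficiency may differ, but the unlabeled and never-warmed samples cover those. Starvation could make more cells leaky, which the viability dye largely handles.

Fed cells also carry adsorbed serum proteins. After the ordinary washes before labeling, I doubt these would supply enough of the signal to imitate a twofold change. Recycling during 30 minutes means she measures net accumulation, but that is a fair meaning of uptake.

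Then I should compare the two halves of the ratio itself. In the warmed, stripped sample, the label is inside the cell. In the unstripped sample, it is outside. She detaches the cells after labeling, and the method isn't stated. With HeLa the usual choice is trypsin, which would cut labeled protein off the total sample while sparing the internalized signal. If it removed half the surface label, a true 15% would read as 30%. Her background controls would look perfect, since neither has much surface label to lose.

Would that cancel between fed and starved cells? It would if both lost the same fraction, but I can't count on that. Overnight starvation can alter adhesion and surface composition, so the time needed to lift the cells and the amount digested may both differ. Warm detachment would also restart trafficking. I don't know that the imbalance would reach twofold, but it acts directly on the denominator, and four experiments would simply repeat it.

Can she avoid it cheaply? Cold EDTA with gentle pipetting leaves surface proteins uncut and keeps trafficking stopped. It may lift HeLa cells slowly and damage some, but she measures fluorescence per cell and already excludes dead ones. With efficient stripping, a shift from 15% to 7.5% or 30% should be measurable.

I am fairly confident the design will answer her question. She should go ahead, specifying cold, enzyme-free detachment for every sample.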